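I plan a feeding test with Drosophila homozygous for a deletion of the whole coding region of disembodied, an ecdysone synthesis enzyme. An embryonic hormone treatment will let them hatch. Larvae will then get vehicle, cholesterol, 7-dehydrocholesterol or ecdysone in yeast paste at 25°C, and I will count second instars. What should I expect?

Best answer: You are using one early milestone to report on a whole process, which can flatter a partly working system. Zinc-finger preparations offer a comparison, since they can look right on a blot and yet reveal no DNA-binding preference. In gland knockdowns, early sterols can similarly produce one molt without repairing the pathway, probably because the remaining enzymes turn extra substrate into extra hormone.

That requires some route through to the hormone, and your deletion removes an essential reaction entirely. Both sterols enter before it, so supplying more cannot help. Expect them to leave larvae in the first instar, like vehicle, while an adequate dose of ecdysone should permit molting. Count second instars as planned, and read that contrast in the ordinary way, as a block between 7-dehydrocholesterol and ecdysone.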